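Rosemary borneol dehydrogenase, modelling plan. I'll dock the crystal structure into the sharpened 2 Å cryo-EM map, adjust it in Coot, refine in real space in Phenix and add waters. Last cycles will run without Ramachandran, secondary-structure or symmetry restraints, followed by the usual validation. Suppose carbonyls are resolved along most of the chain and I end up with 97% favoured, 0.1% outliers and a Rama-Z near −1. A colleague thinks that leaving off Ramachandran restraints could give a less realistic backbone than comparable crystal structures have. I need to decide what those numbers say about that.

The resolved carbonyls are the key detail. They fix the orientation of each peptide plane, so the map, together with ordinary bond and angle restraints, largely determines phi and psi. Could the backbone still drift without Ramachandran restraints? That is a real risk at roughly 3–4 Å, where carbonyls merge into the main-chain density, but there is little room for it in a 2 Å map like this. Appreciable drift would show up as a lower favoured fraction, more outliers and a strongly negative Rama-Z.

None of that appears in these numbers. Having 97% favoured is ordinary for a 2 Å crystal structure, even if just short of the customary 98% target. An outlier rate of 0.1% is one residue per thousand, which can be looked at in the density during the usual validation. Rama-Z compares the whole phi/psi distribution with that of high-quality reference structures, and −1 is comfortably inside the normal range of −2 to +2.

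Leaving the restraints off also makes these statistics more informative, because the final cycles were not steering the angles towards the regions being scored. The model started from a crystal structure, but it was free to move away from that geometry and stayed sound.

Those numbers would mean that the backbone is as realistic as that of comparable crystal structures. Keep the protocol, report all three values and state that the final cycles used no Ramachandran restraints.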